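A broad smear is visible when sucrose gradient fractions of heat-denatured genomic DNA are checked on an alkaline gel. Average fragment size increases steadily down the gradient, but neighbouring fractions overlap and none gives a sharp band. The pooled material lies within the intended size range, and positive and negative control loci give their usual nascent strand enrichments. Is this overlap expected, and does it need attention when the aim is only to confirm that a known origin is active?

Yes, the overlap is expected, and it needs no attention for confirming that a known origin is active. Sucrose gradients have modest resolution, and each fraction takes a slice from a continuous distribution of fragment lengths, so you get overlapping smears rather than bands. Most of the visible DNA is also broken parental material, which serves as a size guide for the much scarcer nascent strands. A steady increase in size, a pool in the intended range and normal control enrichments together show that the fractionation worked.

Carry on with the pool you have:

1. Run qPCR in triplicate at the origin and at a flanking site about 5 to 10 kb away, alongside your usual controls.
2. Quantify each amplicon against a dilution series of sheared genomic DNA from the same cells, which corrects for primer efficiency and copy number.
3. Express the origin signal relative to the negative locus. Clear enrichment over both that locus and the flank, repeated in an independent preparation, is enough for your purpose.

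For future gradients, keep choosing fractions by the gel, since fraction numbers can shift between runs. The lower edge of the pool matters most: staying above roughly 500 nucleotides keeps out most Okazaki fragments, which raise background everywhere. Narrower pools would only be worth the lost yield if you wanted to map the start site more finely.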